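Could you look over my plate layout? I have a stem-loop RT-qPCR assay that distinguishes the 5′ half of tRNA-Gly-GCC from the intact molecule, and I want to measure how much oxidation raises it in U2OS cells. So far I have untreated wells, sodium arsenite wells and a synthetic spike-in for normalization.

Make your test treatment 100 µM menadione for 2 hours. Whatever the detector, yield reflects RNases escaping their inhibitor RNH1 and oxidation disabling the RTCB ligase. Menadione triggers both, arsenite just the escape, and peroxide just the ligase block. The antioxidant N-acetylcysteine (NAC) eliminates menadione's effect but spares arsenite's, so your layout could wrongly credit oxidation.

Labs disagree on this, so plate vehicle, menadione and arsenite, each with and without 5 mM NAC. Because NAC can consume menadione directly, include a non-thiol antioxidant too.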